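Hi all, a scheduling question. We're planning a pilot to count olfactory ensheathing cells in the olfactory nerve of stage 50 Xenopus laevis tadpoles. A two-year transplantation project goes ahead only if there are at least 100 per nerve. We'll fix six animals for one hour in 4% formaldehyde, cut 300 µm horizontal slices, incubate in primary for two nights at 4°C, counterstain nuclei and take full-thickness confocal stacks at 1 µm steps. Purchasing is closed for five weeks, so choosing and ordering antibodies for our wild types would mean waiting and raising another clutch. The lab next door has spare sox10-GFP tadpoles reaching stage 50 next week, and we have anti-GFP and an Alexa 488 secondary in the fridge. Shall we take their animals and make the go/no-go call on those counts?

The project needs the number of ensheathing cells in wild types, whereas these animals would give the number of cells expressing a transgene. A GFP insertion is unlikely to change the true cell number much at a matched stage, so the borrowed stock is little cause for concern. Antibody penetration should be adequate after light fixation and two nights in primary, given normal permeabilisation. Steps of 1 µm will resolve nuclei, and overlap between GFP and Alexa 488 is harmless because both report the same cells.

The labelling is harder to dismiss. Sox10 marks ensheathing cells in birds and mammals, but a transgene need not reproduce endogenous expression, and nothing stated shows that this line labels all or any of them at stage 50. Anti-GFP can amplify weak expression but cannot reveal cells in which the reporter is off. A low count could therefore mean either few cells or poor reporting, with a two-year project at risk of being cancelled for the wrong reason.

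That need not force a five-week wait, because the counterstain supplies an independent ceiling. Olfactory neurons have their cell bodies in the epithelium, so nuclei along the nerve should belong largely to ensheathing cells, with some connective tissue, vascular or migrating cells. Conversely, GFP-positive cells wrapping axon bundles within the nerve are very probably ensheathing glia.

Take the tadpoles, and count all nerve-associated nuclei as well as the GFP-positive ensheathing cells, following each nerve into adjacent slices where necessary. Call go if the GFP-positive count consistently reaches 100, and no-go only if even total nuclei fall short. If nuclei reach 100 but labelled cells do not, defer the call until antibodies can be ordered. Confidence in this rule is high, although whether the line will label well enough to settle the matter next week is unknown.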